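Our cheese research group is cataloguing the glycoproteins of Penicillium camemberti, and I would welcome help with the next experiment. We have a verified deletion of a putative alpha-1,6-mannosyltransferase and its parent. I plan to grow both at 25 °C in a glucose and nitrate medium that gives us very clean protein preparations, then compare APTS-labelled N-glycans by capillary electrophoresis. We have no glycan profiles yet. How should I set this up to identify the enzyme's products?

The most important change is to use more than one medium. If the parent leaves this enzyme unused on glucose and nitrate, you will get two clean, identical traces. Aspergillus fumigatus behaves this way: its Och1-dependent glycans appear in Sabouraud broth but are undetectable in minimal medium, probably because expression differs. The evidence is narrow and the trigger unknown, so your mould needs its own pilot.

1. Prepare your defined medium, Sabouraud broth and another rich medium, such as malt extract. For Sabouraud, use 40 g glucose, 5 g pancreatic casein digest and 5 g peptone per litre, at pH 5.6. Avoid yeast extract, which brings in mannoproteins.
2. If possible, return the gene to the mutant under a constitutive promoter such as gpdA. This is your positive control, though it may overstate natural levels.
3. Grow all three strains in parallel at your usual 25 °C, sharing one batch of each medium.
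4. Process uninoculated broth alongside them. Glycans from the ingredients should show up in both this blank and the mutant.
5. Release and label glycans from total secreted protein, because any single protein may lack the modification.
6. Run Man5GlcNAc2 to Man9GlcNAc2 standards, and search for additional peaks both among the cores and far beyond Man9.
7. Within each medium, assign a peak to the enzyme if the parent has it, the mutant and blank lack it, and complementation restores it.
8. Establish composition and linkage by mass spectrometry and mannosidase digestion.

Should parent and mutant match while the constitutive strain has extra peaks, you have an active enzyme that your conditions probably do not induce, so widen the pilot. Should all three match, verify expression and look for redundant enzymes before reporting that the gene has no role.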